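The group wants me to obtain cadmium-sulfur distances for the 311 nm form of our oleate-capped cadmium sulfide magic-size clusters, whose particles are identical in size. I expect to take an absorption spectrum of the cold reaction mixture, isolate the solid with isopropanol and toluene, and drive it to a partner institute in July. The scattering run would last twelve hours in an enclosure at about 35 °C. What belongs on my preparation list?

Scattering includes every particle in the beam, so my distances will describe whatever the powder has become. These clusters sometimes give ordinary quantum dots when purified this way. They also switch with temperature: in toluene or cyclohexane, the 311 nm form becomes a 322 nm form at about 45 °C. Powder can switch too, although I can't infer its rate in a car or that enclosure.

Labs do not all get the same result, so I need spectra of my own solid. I'll scan a pinch immediately after drying and redispersing it, looking for the original peak, about 10 nm wide. Then I'll hold spare powder at the travel and enclosure temperatures for the full times and scan again.

If 322 nm absorption gains on 311 nm, I'll try cooler, shorter handling and retest. If absorption appears beyond both, I'll suspect dots and try faster drying, or remake the clusters with phenylacetic acid, checking either product. I'll take a batch that passes and keep the distances only if its spectrum still matches after the run.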